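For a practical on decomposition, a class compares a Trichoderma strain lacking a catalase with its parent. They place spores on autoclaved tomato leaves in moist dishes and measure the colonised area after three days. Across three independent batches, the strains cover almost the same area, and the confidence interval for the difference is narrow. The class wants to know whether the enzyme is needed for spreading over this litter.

**1. When would similar areas on tomato leaves be a poor reason to dismiss an antioxidant gene?**

They would be weak evidence if the question concerned infection of living plants. A fungus may cope without the gene on detached leaves of one species yet falter on attached leaves of another. One would then test several hosts together, examine the strain × host interaction, and ask whether plants with an impaired oxidative burst preferentially rescue the mutant.

**2. Does that concern apply to these dishes?**

It does not, because the leaves were autoclaved. Dead tissue cannot mount an oxidative burst, and the class is asking only about growth on that dead tissue. Living hosts would address a different question.

**3. How should the class finish?**

They should compare colonised areas in the standard way, treating the dish as the experimental unit and batch as a block. They should report the mutant/parent ratio with its confidence interval. If that interval excludes any reduction large enough to matter, they can conclude that this catalase is unnecessary for spreading over sterilised tomato litter under these conditions.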